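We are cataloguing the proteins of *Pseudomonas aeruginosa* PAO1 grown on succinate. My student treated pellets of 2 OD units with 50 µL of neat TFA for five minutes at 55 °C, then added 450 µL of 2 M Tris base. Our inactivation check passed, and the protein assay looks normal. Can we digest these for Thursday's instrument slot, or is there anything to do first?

Identification depth after acid lysis depends on the species, and neither killing nor protein yield measures it. That matters for *Staphylococcus aureus*, which can give far fewer peptides than it does with bead-beating, and for untested organisms. You have *P. aeruginosa*, where this exact treatment performs about as well as mechanical disruption, so use the extracts you have. Reduce, alkylate, dilute and digest as usual, then desalt and inject equal peptide amounts on Thursday. Routine run checks are enough, and no second extraction is needed.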